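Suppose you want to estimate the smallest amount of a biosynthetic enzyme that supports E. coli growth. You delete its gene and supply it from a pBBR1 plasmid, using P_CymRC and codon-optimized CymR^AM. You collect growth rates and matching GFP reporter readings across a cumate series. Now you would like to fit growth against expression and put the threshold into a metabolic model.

Look at the letters AM. That repressor carries S110G and A171V, which increase leak and squeeze the titration range. Your uninduced cells might already exceed the threshold, and no fit can locate a threshold you never sampled.

So put serine 110 and alanine 171 back, keeping the engineered promoter and codon-optimized gene. Expect a lower baseline than with either the evolved or canonical circuit, but confirm that in your strain. Compare uninduced growth and product with the enzyme-free mutant, since some leak can remain. Then repeat the series and fit your threshold.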